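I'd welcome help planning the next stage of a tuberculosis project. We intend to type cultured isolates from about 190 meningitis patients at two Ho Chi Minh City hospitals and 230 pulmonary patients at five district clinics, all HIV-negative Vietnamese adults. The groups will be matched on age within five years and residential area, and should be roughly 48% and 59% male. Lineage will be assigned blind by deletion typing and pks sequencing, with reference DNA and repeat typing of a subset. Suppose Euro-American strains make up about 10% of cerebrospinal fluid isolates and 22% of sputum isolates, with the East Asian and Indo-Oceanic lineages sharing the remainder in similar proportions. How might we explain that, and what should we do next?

Those proportions correspond to about 19 of 190 meningitis isolates and 51 of 230 pulmonary isolates, an odds ratio near 0.4 with a rough 95% interval of 0.2 to 0.7. Before attributing that to biology, I'd consider recruitment. Hospitals draw from further afield than district clinics, and lineages vary with geography and age, but your matching addresses both. The sex imbalance is too small: even if Euro-American strains infected only men, moving from 59% to 48% male would lower 22% only to about 18%. A local outbreak could inflate the pulmonary figure, but would have to supply over half of those Euro-American isolates, which is unlikely across five clinics.

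Culture is another filter, because cerebrospinal fluid contains few bacilli. Euro-American strains would have to be recovered from it at about 40% of the rate of the others, relative to sputum. Some difference is possible, but there is no particular reason to expect one that large.

The likeliest reading is that, in this population, Euro-American strains are less likely than the other two lineages to cause meningeal rather than pulmonary disease. They may spread from the lung or establish in the brain less readily, or be better at producing sputum-positive lung disease, and this comparison cannot separate those possibilities. Their characteristic pks15/1 deletion prevents production of the immunomodulatory phenolic glycolipid, which is a plausible explanation, but it is inherited with many other lineage differences.

Next, I'd estimate the association allowing for the matching, sex and BCG status, and sequence the isolates to check for clusters and sublineage effects. Then replicate it in another population, typing culture-negative cerebrospinal fluid directly where possible. Chest imaging, host genotyping at candidate loci such as TLR2, and macrophage cytokine responses to representative clinical isolates would help distinguish the explanations.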